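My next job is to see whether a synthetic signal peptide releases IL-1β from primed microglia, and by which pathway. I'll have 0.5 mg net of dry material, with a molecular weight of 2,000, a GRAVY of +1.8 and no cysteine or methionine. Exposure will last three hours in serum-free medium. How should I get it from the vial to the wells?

Oxidation would be my usual worry, but the two most vulnerable residues are absent.

What stands out is that something so water-averse must end up in an aqueous assay. If it never dissolves, part of the dose stays locked in lumps, and the lumps become a treatment of their own. Microglia are keen phagocytes, so I could underestimate the peptide and also mistake particle sensing for its mechanism.

That can happen with candidalysin on macrophages. Water can leave it mostly as microparticles, which probably explains its NLRP3-dependent IL-1β release, whereas starting in neat DMSO reveals activity around 1 µM and below. Labs don't all agree, and I'll have to check whether it applies here.

I'll add 250 µL of neat DMSO directly to the powder for 1 mM. I'll make a 100× series in DMSO, dilute each 1:50 in medium, and add 50 µL to wells holding 50 µL. That gives 1% DMSO, which needs matched controls and a tolerance test. I'll pilot 0.1–10 µM for IL-1β and LDH, and inspect the dilutions at 200× beside vehicle. Only once microparticles are absent will I interpret an MCC950 test.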